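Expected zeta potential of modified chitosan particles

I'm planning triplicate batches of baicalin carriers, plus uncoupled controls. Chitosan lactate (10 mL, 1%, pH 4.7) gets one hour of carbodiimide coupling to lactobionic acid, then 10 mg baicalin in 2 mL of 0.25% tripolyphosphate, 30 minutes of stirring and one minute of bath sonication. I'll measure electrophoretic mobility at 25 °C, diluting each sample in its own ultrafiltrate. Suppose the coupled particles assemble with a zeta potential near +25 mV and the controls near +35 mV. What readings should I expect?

Between assembly and measurement, your particles have only a few opportunities to change. Sonication is one, since intense ultrasound can shorten chitosan chains, break particles and release drug. A minute in a bath is mild, though, and any newly exposed surface would be much the same protonated polymer. You have roughly 350 to 400 µmol of amines before coupling against 22 µmol of baicalin, so even substantial leakage would barely alter the charge balance. It is unlikely to close a 10 mV gap.

The carbodiimide can also do more than its intended job. It can activate the lactate counterion and cap some amines, and any that survives could react with baicalin's carboxyl group. That matters if you attribute the whole difference to lactobionic acid, but those reactions are essentially already included in the +25 mV you suppose at assembly. They give little reason for a further shift during measurement.

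Dilution could change protonation and screening if you used water. Each sample's own ultrafiltrate, however, preserves its pH, lactate and other small ions. The membrane does hold back free chitosan, so the diluted sample will be less viscous than the stock, and you should use the diluted medium's viscosity in the conversion. Crosslinked surface chitosan should largely stay in place over the measurement.

You should expect readings near +25 mV for the coupled particles and +35 mV for the controls, with perhaps a few millivolts of scatter between batches. Using the Smoluchowski relation and a water-like viscosity at 25 °C, those correspond to mobilities of about +2.0 and +2.7 × 10⁻⁸ m²/(V·s), respectively.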